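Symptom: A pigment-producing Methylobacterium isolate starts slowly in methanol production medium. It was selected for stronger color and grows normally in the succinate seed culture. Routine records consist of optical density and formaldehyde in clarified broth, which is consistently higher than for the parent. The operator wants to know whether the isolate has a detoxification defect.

Possible causes: The cells may be overloaded, or they may be losing carbon while internally normal. Either can raise broth formaldehyde severalfold, so existing records cannot decide.

Action: Measure the cell contents and survival together.

1. Start isolate and parent near OD600 0.2 with identical lanthanide levels. Take colony counts and 5 mL samples at intervals of two to three hours.
2. Centrifuge immediately at 16,000 × g. Draw off all broth and test it for formaldehyde and formate.
3. Suspend pellets in a small, measured volume of Tris-saline. Bead-beat five times for one minute, icing for two minutes after each, and clear the debris.
4. Run the Purpald assay with periodate development at 550 nm against fresh 0.1–100 µM standards.
5. Calculate internal concentration as lysate concentration × suspension volume ÷ total cell volume.

Interpretation: Pursue detoxification if internal levels exceed the parent's while counts drop. Investigate carbon loss if both remain normal and the broth is rich in formaldehyde and formate. These associations come from few strains, so confirm them in repeat cultures and check spike recovery.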